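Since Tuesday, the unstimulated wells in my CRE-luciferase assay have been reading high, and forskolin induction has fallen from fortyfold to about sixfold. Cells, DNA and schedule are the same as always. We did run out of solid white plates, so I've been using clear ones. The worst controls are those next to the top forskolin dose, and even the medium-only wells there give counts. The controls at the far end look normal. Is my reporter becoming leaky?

Your reporter is almost certainly fine, and the clear plates are letting light from bright wells reach their neighbours. Medium-only wells can't express luciferase, so counts there, next to the top dose, point to optical crosstalk. It takes little to do this, since spillover of about 14% of a fortyfold signal would bring the apparent induction down to sixfold.

Go back to solid white plates. Until they arrive, borrow a few, grow the cells in clear plates, and transfer the lysates to white ones for reading. Solid black plates also work, with lower counts. If clear is all you have, leave at least two empty wells between conditions and put the controls far from the high doses, or read samples individually in a tube luminometer.

To confirm it, put one bright lysate with substrate in an otherwise empty clear plate and read the surrounding wells. The counts should fall with distance and largely disappear when you repeat this in a white plate. If medium-only wells still read high in white plates, check for pipetting or injector carryover.

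I'd repeat the runs since Tuesday, because the spillover differs from well to well and distorts the low doses too, so subtracting one blank won't correct it. Any leftover frozen lysate can simply be reassayed in a white plate.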